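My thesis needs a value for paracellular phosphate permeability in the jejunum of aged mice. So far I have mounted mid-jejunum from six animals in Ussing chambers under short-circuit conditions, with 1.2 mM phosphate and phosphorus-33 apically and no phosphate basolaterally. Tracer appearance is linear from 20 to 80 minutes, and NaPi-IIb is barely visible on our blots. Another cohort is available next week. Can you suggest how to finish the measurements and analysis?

Most people would divide the absorptive flux by 1.2 mM, reasoning that a barely detectable carrier with a Km near 50 µM cannot matter. But saturation only sets a ceiling on its output, and diffusion at this concentration may fall below that ceiling. If the carrier dominates, your permeability would be more than double the passive value.

Next week, mount adjacent pieces from each mouse. Repeat your protocol on one to get Jab. On the other, move both the phosphate and the tracer to the basolateral bath, leaving the apical bath phosphate-free, to get Jba. Keep both short-circuited.

Calculate Jab/Jba with a confidence interval across mice. A tight interval around one supports passive movement. If Jab is greater, take Jab − Jba as active flux and P ≈ Jba/C, with C = 1.2 mM. Mount carefully, since edge damage inflates Jba, as does any secretion.

A further pair near 70 mM should favor diffusion, though evidence for that concentration is limited, so verify symmetry there too. Label your first six results apparent total permeability.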